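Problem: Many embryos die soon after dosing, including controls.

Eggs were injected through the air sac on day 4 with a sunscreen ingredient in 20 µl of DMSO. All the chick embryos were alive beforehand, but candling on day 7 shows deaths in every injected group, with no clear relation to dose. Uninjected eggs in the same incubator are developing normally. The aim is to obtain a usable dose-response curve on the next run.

Likely cause: Ask first how long the eggs stood blunt end up after injection, whether awaiting wax or being left to absorb the dose. As little as a few minutes has been reported to increase deaths. The embryo rides on top of the yolk and probably meets concentrated DMSO under the air sac. Tipping the egg onto its side moves it clear. Controls are equally vulnerable, and variable delays can distort the curve.

Remedy:

1. Incubate the new eggs on their sides at 37.5°C and 60% humidity, and put a rack that holds them that way on the bench.
2. Candle them, mark the air sacs and randomise the live ones, mixing treatments through the working order.
3. Prepare labels, molten paraffin and solutions in advance. Concentration (µg/µl) equals dose (µg/g) × egg mass (g) ÷ volume (µl). Giving 2 µg/g to a 60 g egg in 20 µl requires 6 µg/µl.
4. Pick up a single egg, disinfect the blunt end and drill above the air sac.
5. Release 20 µl onto the inner shell membrane, leaving it intact.
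6. **Seal the egg and lay it flat within seconds.** Do not write anything or touch another egg until this is done.
7. Move the eggs, still flat, to random incubator positions with no upright rest. Turn them every six hours.

Verification: Run a small pilot of DMSO-injected and uninjected eggs, candling over the following days. Losing up to about one in ten by day 18 is a reasonable expectation. If solvent losses are far higher, recheck time upright and membrane damage, then try less volume. Good survival does not show that the dose arrived, so assay plasma or tissue at each dose before accepting a negative result.

Limits: The upright penalty has not been confirmed under controlled conditions, and it may not extend to older embryos, other solvents or yolk injection.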